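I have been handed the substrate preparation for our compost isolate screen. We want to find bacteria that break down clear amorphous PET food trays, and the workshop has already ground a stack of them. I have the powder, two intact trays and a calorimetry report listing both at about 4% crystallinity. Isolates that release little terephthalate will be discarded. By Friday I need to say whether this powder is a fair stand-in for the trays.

Matching crystallinity doesn't tell me enough. Grinding may have made some mobile amorphous polymer rigid and harder to digest without crystallizing it, and then I would discard useful isolates.

I need the raw first heating curves, because only mobile material contributes to the heat-capacity jump at the glass transition. Dividing that jump's height by 0.405 J/(g·K) gives me the mobile fraction. Subtracting that and the crystalline fraction from one gives the rigid fraction. I'll do this in triplicate for powder and tray, and approve the powder only if all three fractions agree within uncertainty.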